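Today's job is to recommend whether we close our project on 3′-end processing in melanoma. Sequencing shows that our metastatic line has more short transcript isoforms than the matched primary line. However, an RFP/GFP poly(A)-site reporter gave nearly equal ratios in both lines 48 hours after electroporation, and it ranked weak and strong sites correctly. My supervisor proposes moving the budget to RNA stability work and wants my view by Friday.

I cannot recommend closing it yet. A transient reporter can rank sites correctly and still conceal a real difference between lines. I will integrate the same reporter with piggyBac, select three pools per line for about two weeks until free plasmid clears, and then induce. I will compare median log2(RFP/GFP) in RFP-positive cells after subtracting each line's value for a control lacking the proximal site. Support for this approach is still narrow, so our sequencing is my check. If the metastatic line now scores higher, processing deserves to keep its budget.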